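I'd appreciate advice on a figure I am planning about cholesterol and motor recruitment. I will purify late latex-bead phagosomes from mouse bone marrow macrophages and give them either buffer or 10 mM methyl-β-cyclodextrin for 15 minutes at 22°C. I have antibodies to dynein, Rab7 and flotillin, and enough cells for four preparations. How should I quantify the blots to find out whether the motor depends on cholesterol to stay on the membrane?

Make phagosome number your loading reference. Rab7 and flotillin both drop by about half under this extraction, whereas dynein remains on the organelle in a less clustered form. Using either marker as a denominator would make unchanged dynein look doubled, and using Rab7 as a stand-in would suggest that half the motor had gone. The outcome varies from one laboratory to another, so let your four preparations test it.

Wash the samples, count the recovered beads, and load the same number per lane. Keep exposures within the linear range. Express every treated band relative to the same protein in its paired buffer lane. Then stain an aliquot for dynein and Rab7, recording each protein's total intensity per phagosome and its distribution around the rim. Trust the quantification once staining and blotting identify the same losses.

Should dynein fall together with Rab7, report that extraction releases motor in your system. Should Rab7 fall alone, plot dynein per phagosome, state that any loss was below detection, and make the next panels about its arrangement and activity.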